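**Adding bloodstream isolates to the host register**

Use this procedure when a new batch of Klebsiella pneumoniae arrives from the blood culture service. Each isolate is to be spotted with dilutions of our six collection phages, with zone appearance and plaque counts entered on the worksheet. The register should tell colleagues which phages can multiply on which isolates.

1. Flag opaque zones lacking plaques, because some such isolates amplify phage in broth, though most don't.
2. Infect each flagged isolate in LB at 0.1 phage per cell, recording the starting titre as a baseline.
3. Include cell-free, uninfected and propagation-strain controls to expose drift, resident phage and failed runs.
4. Shake for 24 hours at 37 °C, remove cells, and titrate on the propagation strain, where plaques are countable.
5. Repeat independently, since rises can be small.
6. Because a rise could reflect bulk stock, a variant or a prophage, register reproducible rises separately as "amplifies in broth".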